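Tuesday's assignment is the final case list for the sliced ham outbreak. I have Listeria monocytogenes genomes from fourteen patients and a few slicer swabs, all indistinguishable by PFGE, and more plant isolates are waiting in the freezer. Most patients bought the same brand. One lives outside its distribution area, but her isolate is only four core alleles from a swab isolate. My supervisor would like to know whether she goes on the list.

A quick yes could blame this plant for an illness acquired elsewhere. Unconnected producers can harbor the same lineage, leaving an outsider closer to some outbreak isolates than true members are to each other. Four alleles passes the usual cutoff of seven either way. UPGMA would be little reassurance, since its equal-rate assumption can attach a nearby outsider ahead of a divergent member. I need to know which clade she is in.

First I will sequence those frozen food and environmental isolates to learn which variants the plant's population shares. I will add unrelated PFGE matches and an outgroup with the same sequence type but another pattern.

Next I will call alleles with and without assembly and use the combined summary calls, ignoring missing loci pairwise. Assembly-based calls would also do. Assembly-free core calls alone can mislead even with the right algorithm.

Then comes the key step, a neighbor-joining tree rooted on the outgroup, which permits unequal rates. She goes on the provisional list only if she falls within the clade of plant isolates and linked patients. I will show the distances alongside, and I will not decide from a minimum spanning tree.

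Whatever I see, I will confirm across the whole genome, here with both MLST and SNPs. For SNPs I will map to a closely related closed genome, filter clusters of three or more variants within 1,000 bases, build a maximum likelihood tree with bootstraps, and recheck counts without the outgroup.

Finally, since little evidence exists on how reliably this works, I will check that the known unrelated isolates stay outside. For each exclusion I will list the variants separating it from every member. Disagreements will send me to the reads to look at indels, intergenic changes and tandem repeats. Her travel, food history and the traceback go into the final decision.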